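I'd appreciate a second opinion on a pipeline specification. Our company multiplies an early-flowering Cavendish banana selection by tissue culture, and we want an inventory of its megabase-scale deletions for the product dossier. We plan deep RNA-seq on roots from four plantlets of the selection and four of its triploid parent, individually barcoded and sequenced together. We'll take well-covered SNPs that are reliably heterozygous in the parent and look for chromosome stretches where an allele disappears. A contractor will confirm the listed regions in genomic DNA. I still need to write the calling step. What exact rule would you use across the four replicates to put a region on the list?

In a triploid, deleting one homolog removes an allele only where that homolog carried the sole copy. Other heterozygous sites shift from two to one towards equal proportions. The rule must therefore tolerate retained heterozygosity between lost alleles. Silencing can mimic loss in RNA, but requiring several genes reduces that risk, and genomic confirmation with copy number will resolve it.

The tempting next step is to demand the same loss in all four plantlets. That assumes they are genetically identical. Banana shoot cultures are multiplied from multicellular meristems, which can remain chimeric and acquire further changes in culture. A real deletion could consequently appear in the roots of only some plantlets. Requiring agreement would discard it, while pooling reads would restore the missing allele. How often this occurs in this selection is unknown, but the risk is substantial enough to determine the rule, since the contractor can reject false calls but cannot recover unlisted ones.

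As reasonable starting thresholds, an informative SNP should have at least 30 reads and a minor allele fraction of at least 0.15 in every parent plantlet. In each selection plantlet separately, it is scored as lost when coverage is at least 30 and a parental allele falls to 2% or less. A candidate segment should span at least 1 Mb and contain at least ten lost SNPs across five or more genes, with losses making up at least 15% of its callable informative sites.

A region should go on the list if it passes in any one of the four plantlets. Overlapping calls are merged, with the number of supporting plantlets recorded but never used as a filter. The contractor should test DNA retained from the same root samples, and the dossier should distinguish deletions confirmed in all four from those found in only some.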